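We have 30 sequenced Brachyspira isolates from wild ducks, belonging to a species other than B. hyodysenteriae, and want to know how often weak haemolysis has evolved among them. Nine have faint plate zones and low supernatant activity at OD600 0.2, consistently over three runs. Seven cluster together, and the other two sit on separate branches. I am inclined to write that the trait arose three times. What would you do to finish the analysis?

I would first test whether those nine stay weak in denser cultures. In B. hyodysenteriae, an isolate can look weak on agar and in early broth yet equal the strong reference later. Repeating the early assay cannot expose that. The evidence is limited and may not transfer to your species, but two of your three origins each rest on a single label.

1. Run pilot growth curves and select an early and a later harvest. OD600 0.25 and 0.55, within about 0.05, are working values for B. hyodysenteriae, so establish your own. Add a further harvest if activity is still going up.

2. Start with the two scattered isolates and one from the cluster, then do the rest. Grow independent cultures, with a strong reference and a known weak control matched at each density.

3. Incubate the supernatants with washed sheep erythrocytes, including sterile broth and detergent controls. Convert absorbances to percentage lysis using 100 × (sample − broth)/(detergent − broth). Dilute and repeat where lysis saturates, since a ceiling can hide differences.

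4. Test each isolate against the reference within each density, adjusting for multiple comparisons. Weigh each difference against how much your controls vary.

5. Accept an isolate as weak only when it falls clearly short at both harvests. Score one that draws level as strong in capacity and mark it density dependent. Anything tested only early remains unresolved.

6. Map these labels onto the core-genome tree and recount the origins. If a scattered isolate stays weak, keep its label. Overruling it because its relatives are strong would hide the very events you are seeking.

If you go on to look for associated variants, check that the results hold without the marked isolates, and remember that variants shared by the cluster may only reflect descent. These assays cannot tell you whether an isolate harms ducks.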